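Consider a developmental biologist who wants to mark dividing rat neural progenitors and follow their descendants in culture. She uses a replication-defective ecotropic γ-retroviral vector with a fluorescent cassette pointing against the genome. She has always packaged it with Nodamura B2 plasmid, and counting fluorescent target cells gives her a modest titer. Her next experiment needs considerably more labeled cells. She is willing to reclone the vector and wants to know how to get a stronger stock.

Think about what her producer cells transcribe. They read the same DNA in both directions, and the products pair into double-stranded RNA, which depresses yield. B2 softens the response, but she can do better by preventing the pairing.

First, she inserts an intron 10 to 30 nucleotides after the inverted promoter's transcription start. The intron faces the same way as the genome and holds an antisense polyadenylation signal, trimmed so that it cannot terminate the genome. The opposing transcript now ends early. Splicing removes the insert before packaging, so the progenitors receive a working cassette. She should choose a backbone without splice sites around the packaging signal, since they invite missplicing.

Second, and this is the part to remember, she takes B2 out. You might expect two remedies to add up. But once the duplex is gone, B2 has nothing to repair and can reduce titer, perhaps by binding the genome and hindering packaging. That explanation is unproven. She transfects only transfer, packaging and envelope plasmids.

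Third, she inspects the producers. They should be almost dark, because the reporter transcript is being cut short.

Fourth, she titers on rat cells at a dose leaving under 20% fluorescent. Positive fraction times cells seeded, divided by supernatant volume in mL, gives transducing units per mL. Positive cells should shine as brightly as with her old vector, indicating efficient splicing.

Finally, because evidence for the B2 penalty is narrow, she measures it herself. Each additive gets its own comparison of at least three paired preparations, with empty plasmid balancing the DNA.

What if she switches to VSV-G? Spliced progeny could then enter the producers and regenerate double-stranded RNA. Applying 20 nM bafilomycin A1 for three hours before the next-day medium change can partly help lentiviral production. For VSV-G γ-retroviral vectors, she must test both that treatment and B2 directly.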